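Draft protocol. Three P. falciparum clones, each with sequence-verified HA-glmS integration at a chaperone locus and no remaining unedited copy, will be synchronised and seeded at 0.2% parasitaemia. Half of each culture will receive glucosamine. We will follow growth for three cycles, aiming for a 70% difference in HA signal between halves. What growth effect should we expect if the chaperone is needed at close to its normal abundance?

Comments. Leftover unedited parasites often mask a phenotype, but these verified clones exclude that. Notice instead that the control has undergone the same engineering as the test culture. A gene rebuilt to carry a switch may run at a different level even while the switch is idle, so the size of a drop doesn't tell you whether it creates a deficit.

If the untreated halves express normally, expect treatment to impair growth. If they begin 2.5-fold high, treatment leaves about 75% of normal, and growth may barely change. It could even improve if the excess is harmful, making a necessary chaperone look unimportant or inhibitory.

HA-glmS insertion can cause such a rise without glucosamine. Its cause and frequency are unknown, so establish the starting level before predicting:

1. Add the unmodified parent, with and without glucosamine, and run three biological replicates.
2. Quantify the chaperone in stage-matched harvests using a native-protein antibody and a loading control.
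3. Express untreated and treated clones relative to the untreated parent, and check that glucosamine leaves the parent unchanged.
4. Compare growth across all four arms. If untreated clones have excess protein and a defect that treatment eases, suspect overexpression.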